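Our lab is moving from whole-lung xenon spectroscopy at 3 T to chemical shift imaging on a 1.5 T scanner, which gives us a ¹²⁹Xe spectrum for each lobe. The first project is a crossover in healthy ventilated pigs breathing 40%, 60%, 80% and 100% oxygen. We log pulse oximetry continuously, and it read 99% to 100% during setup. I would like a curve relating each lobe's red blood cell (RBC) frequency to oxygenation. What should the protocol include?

Draw arterial blood immediately before every acquisition, and build your curves on its oxygen pressure (PaO₂). Your oximeter will read nearly the same at all four settings, yet the pig RBC resonance appears to keep falling as pressure climbs. The human saturation curve would predict both a plateau and the wrong direction.

1. Estimate the response as RBC shift ≈ 208.8 − 0.01 × (PaO₂ − 180), with shift in ppm and pressure between about 180 and 390 mmHg. The total drop is around 2 ppm, which is only about 35 Hz at 1.5 T. Check with repeat scans that you can detect steps a third of that size.
2. Shuffle the four settings for each pig, giving each about 20 minutes. Use the same inflation for every breath-hold, and leave any gadolinium until the end.
3. Model the time-domain signals with Lorentzian lines for gas and RBCs and a Voigt line for membrane. Seed the fit from your averaged data, since limits centered on the human 218 ppm can miss the peak entirely.
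4. Tabulate both gas-referenced shifts and their difference. A real response narrows the gap from roughly 12 to 10 ppm while the membrane holds near 197 ppm. If both peaks move together, examine the reference.
5. Regress shift on PaO₂ within matching lobes, accounting for repeated measurements in each pig. Use the middle settings to compare a straight line with shift = a − b × ln(PaO₂).
6. If you later predict PaO₂ from spectra, include linewidth and its interaction with shift only if they help in pigs left out of the fitting.

The planning slope is provisional and comes from 3 T, so confirm it on your scanner. Your curves will relate lobar shifts to systemic blood in healthy pigs, and they will not be validated maps of local oxygen pressure.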